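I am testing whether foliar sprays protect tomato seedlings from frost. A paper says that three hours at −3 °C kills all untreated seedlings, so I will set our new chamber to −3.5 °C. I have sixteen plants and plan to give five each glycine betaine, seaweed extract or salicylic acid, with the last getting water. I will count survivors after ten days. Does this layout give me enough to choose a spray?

It does not, because it works only if unsprayed plants are certain to die in your chamber, and you do not know that yet. A reportedly lethal frost could leave half of them standing, even at half a degree colder. All three sprays would then seem to rescue plants.

1. Find out how many untreated seedlings the authors froze under conditions like yours. When all n die, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). One plant leaves room for 95% survival, and six leave room for 39%. Differences between chambers add more doubt. If the number is missing, regard the baseline as unverified.

2. Size the groups for controls that survive. Get a rate from untreated runs in your chamber, or try several plausible ones. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d plants, where p is the mean of the two survival rates and d is their difference. Separating 80% from 40% requires about 29 per group.

3. If sixteen plants are all you have, drop two sprays. Randomize eight to your best candidate and eight to water, and freeze them together. This is just above the floor of six per group, so only a very large effect will show.

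4. Compare the spray with those water controls using Fisher's exact test. Give both counts, and if the difference is unconvincing, say that the run cannot tell whether the spray helps. Any argument from the published baseline must also hold at its upper limit.

5. Choose an injury measure now, such as electrolyte leakage, and apply it to both groups. A green plant may be damaged inside, and its recovery may owe nothing to the spray.

You can consider fewer controls later, once many recent ones have consistently died in this chamber.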